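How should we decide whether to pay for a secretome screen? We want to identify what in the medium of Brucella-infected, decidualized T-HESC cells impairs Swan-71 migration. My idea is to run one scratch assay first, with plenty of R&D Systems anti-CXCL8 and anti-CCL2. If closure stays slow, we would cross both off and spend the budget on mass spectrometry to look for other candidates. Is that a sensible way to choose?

Best answer: The usual shortcut is to block generously and treat failure as exclusion, but here it would send you searching after discarding two real contributors. Together at 1 µg/mL each, these antibodies fail to rescue and also slow cells in control medium. At 0.5 µg/mL each, they restore closure. The favored explanation, still unproven, is that heavy blocking strips away chemokine that normal movement requires.

Base the spending decision on the pair at 0.5 µg/mL each. Preincubate for 1 hour and keep the antibodies present for the 18-hour assay. To rank the two candidates, also test each alone at 0.5 and 1 µg/mL, remembering that a single antibody can fail where the pair succeeds.

Run every dose in infected-cell and uninfected-cell medium, alongside antibody-free wells and isotypes matched for total antibody. Recovery means approaching the uninfected medium with no antibody in it.

If the pair rescues, fund the chemokine follow-up. If it fails and slows the control, lower the dose. If it fails with the control unchanged, widen the range before commissioning the screen.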